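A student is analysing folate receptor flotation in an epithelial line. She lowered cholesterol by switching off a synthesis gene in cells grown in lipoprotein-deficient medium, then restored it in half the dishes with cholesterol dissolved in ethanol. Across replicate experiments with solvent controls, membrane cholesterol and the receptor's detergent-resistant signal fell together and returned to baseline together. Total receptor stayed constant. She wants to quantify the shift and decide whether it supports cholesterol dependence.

Cholesterol was lowered here through its synthesis, with no extracting agent. Flotation reflects several lipids, so interpreting it starts with what the intervention removes. Cyclodextrin can extract phosphatidylcholine and sphingolipids, allowing cholesterol to rescue by compensation. Evidence on that is mixed, and anyone using it should measure those classes.

These cells never met cyclodextrin, so that ambiguity does not arise. Since linear-range signal tracks receptor amount, the floating share equals buoyant signal divided by signal across all fractions. She should compare that share across conditions and report its fall and recovery as supporting cholesterol dependence.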